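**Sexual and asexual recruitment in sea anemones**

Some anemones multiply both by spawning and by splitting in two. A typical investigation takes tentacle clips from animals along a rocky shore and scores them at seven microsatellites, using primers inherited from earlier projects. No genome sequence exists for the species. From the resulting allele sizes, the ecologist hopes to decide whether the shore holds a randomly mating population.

Two differently named microsatellites can be the same piece of DNA, particularly when their primers were designed without a genome. Their alleles are inherited together, but a permutation test shuffles them apart, so using every marker can falsely suggest clonality. Among L equally variable markers, m fully redundant pairs should raise the standardized index of association, r̄d, by roughly m / [L(L−1)/2]. One pair among seven contributes about 0.05, which clone correction will not remove.

Screen the panel first. On provisionally clone-corrected data, run poppr's `pair.ia` and cross-tabulate alleles. Look for pairs that stand far above the rest, and for constant size differences, which suggest one repeat measured twice. From each suspect pair, retain one marker, judged by scoring reliability, completeness and finally diversity.

Next, reassign genotypes, verify that their accumulation curve levels off, and clone-correct again. Run `ia` with 999 permutations on full and corrected data, favouring the corrected result, and repeat with the discarded partners substituted. Because pairwise association cannot prove linkage, present the pruning as a sensitivity analysis.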